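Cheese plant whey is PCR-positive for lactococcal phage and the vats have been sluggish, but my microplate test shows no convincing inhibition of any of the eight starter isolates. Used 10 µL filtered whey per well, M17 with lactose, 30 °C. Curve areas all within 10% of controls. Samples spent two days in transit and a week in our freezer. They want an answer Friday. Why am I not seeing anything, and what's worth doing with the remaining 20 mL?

My first suspect is missing calcium, which many lactococcal phages need and which milk supplies but M17 largely lacks. Add 10 mM calcium chloride after autoclaving. Transit and freezing in acidic whey may also have cut the infectious titre without affecting PCR, or your eight isolates may miss the sensitive starter strain.

Keep the whey at 4 °C, reserve 5 mL, and adjust the rest to about pH 6.5 to 7 before spinning and filtering at 0.45 µm. Start these together today, with a known phage and host as a control if available.

- Spot neat whey and tenfold dilutions on each isolate in overlays with calcium and 0.5% glycine, which enlarges plaques. Read them the next morning.
- Add 200 µL whey to 10 mL milk inoculated with each isolate, and with the whole production starter. Compare pH against boiled-whey controls after six hours at 30 °C. A lag of about 0.3 units suggests phage. If both lag behind a whey-free control, suspect antibiotics or sanitiser.
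- Enrich 1 mL whey overnight with each isolate in calcium-supplemented broth, then filter and spot to catch low titres.

Request fresh chilled whey and the starter now. If everything is negative on Friday, report that phage DNA was detected but infectivity was not demonstrated in this stored sample, which does not exclude phage in the vats.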